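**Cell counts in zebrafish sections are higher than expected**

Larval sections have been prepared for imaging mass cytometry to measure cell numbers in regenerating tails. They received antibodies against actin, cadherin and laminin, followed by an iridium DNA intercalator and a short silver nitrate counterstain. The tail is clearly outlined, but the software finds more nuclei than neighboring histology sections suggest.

**Likely cause:** The two stains can deposit flakes carrying both metals, even with 10 µM silver nitrate. These may register as nuclei despite a good outline.

**Check:** Superimpose silver and iridium and search for particles bright in both.

**Remedy:** Stain fresh sections with silver left out. Excluding silver from the existing analysis fails because iridium is also affected. To recover the tail's shape, normalize each well-stained structural marker between its 0.5th and 99.5th percentiles, limit values to between zero and one, and average them. Segment using that average and the new nuclear image.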